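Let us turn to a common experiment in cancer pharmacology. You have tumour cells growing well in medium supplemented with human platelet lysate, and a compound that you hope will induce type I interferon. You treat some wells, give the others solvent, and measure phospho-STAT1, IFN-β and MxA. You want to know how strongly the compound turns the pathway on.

Most people keep the medium and trust the solvent control, but lysate may already have activated that control, shrinking the apparent induction. Even 2.5% can do so. The evidence is thin and comes from glioblastoma, so test your own cells. Grow some in 10% fetal bovine serum without heparin, starting with two or three passages. Then compare all three markers in untreated serum and lysate cultures, using serum as the reference for both. Dose in serum once that baseline is low and steady and added interferon raises it. Stay with lysate if it proves just as quiet and responsive.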